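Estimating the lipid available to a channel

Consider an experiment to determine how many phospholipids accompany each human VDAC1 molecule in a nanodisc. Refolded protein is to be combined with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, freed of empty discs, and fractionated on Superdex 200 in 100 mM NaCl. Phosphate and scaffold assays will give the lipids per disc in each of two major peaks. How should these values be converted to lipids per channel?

Divide lipids per disc by channels per disc, and measure that divisor directly. Under these conditions, the first peak carries one channel and the second carries two. Assuming the opposite halves one answer and doubles the other. Matching positions with another preparation also misleads, since the smaller cMSP1D1ΔH5 scaffold yields mainly single-channel discs at about the second peak's volume. Collect the peaks individually and count their barrels in cryo-EM maps at roughly 7 Å. With the counts confirmed, divide the first peak's value by one and the second's by two.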